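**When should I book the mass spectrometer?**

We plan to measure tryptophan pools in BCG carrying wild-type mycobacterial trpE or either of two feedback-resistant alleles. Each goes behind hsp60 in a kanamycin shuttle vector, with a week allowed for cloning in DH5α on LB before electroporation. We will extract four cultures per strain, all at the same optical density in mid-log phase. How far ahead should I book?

**Best answer**

Growth phase is the usual worry with metabolite pools, but your matched harvests cover that. I would question the first week, when an enzyme stripped of its control passes through a host that is only meant to copy DNA. If that host reads the promoter, it gets the unregulated reaction too, and cells with the correct plasmid may never form colonies.

E. coli does read hsp60, and feedback-resistant trpE can give no correct DH5α clones while the wild type clones normally. The evidence is limited, but the cause is probably chorismate drain or excess anthranilate. Neither LB nor the absence of the partner subunit can be trusted to prevent it. You could reach your booking with only the control strain.

Build the schedule around putting the variant ligations directly into BCG. Have electrocompetent cells ready, dephosphorylate the vector, and desalt the ligations into water. Pulse in a 0.2 cm cuvette at 2.5 kV, 25 µF and 1,000 Ω, and plate everything on 25 µg/mL kanamycin. Allow three weeks for colonies, plus time for screening and liquid growth. Confirm the booking once junction PCR and sequencing of amplicons covering the promoter and whole insert have verified both variants in BCG.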